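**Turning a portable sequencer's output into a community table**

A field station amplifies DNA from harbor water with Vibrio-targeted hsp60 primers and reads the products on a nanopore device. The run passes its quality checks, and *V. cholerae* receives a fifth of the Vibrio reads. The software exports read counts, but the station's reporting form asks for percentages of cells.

**Diagnosis:** That share is probably high, perhaps twofold. *V. cholerae* and *V. vulnificus* have hsp60 on both chromosomes, which, alongside primer affinity, may inflate them before any sequencer is involved.

**Remedy:** Flag both as likely overestimates until calibrated. Simply halving them ignores other species' efficiencies. Process an even mixture of counted cells from extraction onward, calculate e = read share / cell share, and correct sample read shares r with p_i = (r_i/e_i) / Σ(r_j/e_j).

**Check:** Support for this pattern is limited and protocols differ, so confirm that the correction recovers known uneven mixtures.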